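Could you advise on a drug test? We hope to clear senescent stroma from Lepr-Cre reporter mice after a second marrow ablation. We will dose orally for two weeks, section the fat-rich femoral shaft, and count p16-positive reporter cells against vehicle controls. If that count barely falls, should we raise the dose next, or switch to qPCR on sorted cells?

Before doing either, look at how you recognise your target: by a permanent tag, read well after it was applied. Such tags go on signalling when the thing they stood for has gone. In PET tracking, radioactive metal released by dead cells lodges in bone and suggests that the cells themselves are there.

In your mice, what disappears is stromal identity. Injury drives stromal cells to become adipocytes, and the reporter stays on. A drug could therefore clear a small stromal population while hardly moving your total, and you would discard it. It could also lower the total by reducing fat, and receive credit for an effect on stroma.

After repeated injury, most p16 and SA-β-gal in this lineage belongs to adipocytes. Sorted-cell qPCR won't identify the stained cells, because it samples a mixture from which most mature fat cells are lost. Keep the dose for now, and stain spare sections for p16, perilipin and LepR, checking nuclear ownership in z-stacks. Obtain cell density and the p16-positive fraction separately for adipocytes and perilipin-negative, LepR-positive stroma. Include uninjured mice to establish whether the stromal fraction rises at all, then judge the drug by whether it lowers that fraction.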